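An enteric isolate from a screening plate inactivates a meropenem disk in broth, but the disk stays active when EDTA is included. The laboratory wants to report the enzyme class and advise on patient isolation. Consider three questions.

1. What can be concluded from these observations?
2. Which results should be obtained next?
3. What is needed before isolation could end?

1. A hasty report would declare a metallo-β-lactamase, although the class is unconfirmed. Densely packed cells with a weak serine enzyme can degrade meropenem, and EDTA possibly suppresses the cells themselves.
2. Obtain carbapenem and ceftazidime-avibactam MICs and carbapenemase PCR. Resistance with a matching gene settles the matter.
3. Inhibitor testing or sequencing must be completed, because true producers can appear susceptible and PCR negative. Repeat the assay with imipenem and imipenem-relebactam, alongside serine and metalloenzyme controls. Zone recovery with relebactam favors a serine enzyme. Sequence if doubt remains.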